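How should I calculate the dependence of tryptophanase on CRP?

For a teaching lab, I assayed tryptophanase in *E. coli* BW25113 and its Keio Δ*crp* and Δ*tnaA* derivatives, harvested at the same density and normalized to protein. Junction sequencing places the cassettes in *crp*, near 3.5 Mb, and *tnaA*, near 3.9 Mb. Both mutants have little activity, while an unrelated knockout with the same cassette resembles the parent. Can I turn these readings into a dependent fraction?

Your two loci are about 400 kb apart, and that makes the ordinary comparison appropriate. A library knockout can mislead when the regulator sits beside its target, because the replaced DNA may include the target's promoter or first codons. The enzyme then disappears through direct damage, and the deletion has to be mapped and rebuilt. Your junction sequences already put the *crp* deletion far from *tnaA* and its control region, so you can keep the strains you have.

Using mean specific activities, calculate (parent − Δ*crp*) / (parent − Δ*tnaA*). The numerator is the activity lost without CRP, and the denominator is the activity attributable to TnaA. A value near one means that nearly all of it requires CRP under your growth conditions. Report the uncertainty from independent cultures.

The calculation assumes that background from other enzymes is equal across strains, which you could check with a double mutant if you had reason to doubt it. Your unrelated knockout already argues against an effect of the marker. Go ahead and report the result as CRP dependence.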